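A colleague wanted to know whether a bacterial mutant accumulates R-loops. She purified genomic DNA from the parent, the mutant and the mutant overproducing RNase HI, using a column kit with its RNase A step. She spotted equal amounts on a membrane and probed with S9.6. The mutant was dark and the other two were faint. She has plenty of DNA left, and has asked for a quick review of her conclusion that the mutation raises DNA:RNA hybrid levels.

Comparing raw spots and treating rescue as proof of specificity is common practice, but double-stranded RNA (dsRNA) can produce the same pattern. S9.6 binds dsRNA only about five to six times more weakly than hybrids, and RNase A, which prefers single strands, can leave plenty behind.

The central problem is that this contaminant can be highest in an R-loop-prone mutant and fall when RNase HI is overproduced. R-loops may cause structured rRNA fragments to build up, although that explanation is unproven. For now, she can report only "S9.6-reactive material."

To measure hybrids, she should do the following.

1. Use identically extracted samples. If she makes fresh ones, half the kit's RNase A is a reasonable amount, since it can also attack hybrids.
2. Put two aliquots from every strain, about 300 ng each, in RNase III buffer.
3. Add about 2 units of RNase III to both to remove dsRNA, and add RNase H to one. Incubate both for three hours at 37°C.
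4. Extract with phenol/chloroform, precipitate with ethanol, and spot equal amounts, about half of each aliquot, on one membrane. Probe with S9.6.
5. For each strain, calculate hybrid signal = signal after RNase III − signal after both enzymes. The parent cannot serve as a common background, because contamination varies by strain.

The double digests should be almost blank. If they are not, she should use more enzyme or more time, and leave any remainder out of the hybrid count. An extra mock-digested aliquot would show how much dsRNA each preparation contributed.

Her conclusion may well hold, since a sample can contain both dsRNA and excess hybrids. If the difference is largest in the mutant, she has semiquantitative evidence of accumulation among hybrids that survive extraction, and the rescue then supports it.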